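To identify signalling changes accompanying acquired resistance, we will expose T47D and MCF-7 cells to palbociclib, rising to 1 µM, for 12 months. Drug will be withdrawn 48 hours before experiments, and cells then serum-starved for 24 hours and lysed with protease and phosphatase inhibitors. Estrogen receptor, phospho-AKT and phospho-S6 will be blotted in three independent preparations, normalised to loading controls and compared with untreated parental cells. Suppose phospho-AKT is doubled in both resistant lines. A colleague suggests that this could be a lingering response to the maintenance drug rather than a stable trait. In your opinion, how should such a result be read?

The colleague's idea has a real basis, since CDK4/6 inhibition can raise AKT signalling, so I need to ask how much of that response could survive until lysis. Palbociclib binds reversibly, and the cells spend 48 hours without it, followed by 24 hours of starvation. AKT phosphorylation turns over in minutes to hours, so a lasting doubling needs something that keeps driving it.

Could retained drug do that? Palbociclib accumulates in lysosomes and leaks out gradually, so I wouldn't assume instant clearance. But after medium changes and about three days, the remainder would have to sustain a twofold response in cells selected to grow in a full 1 µM. I think a small contribution is plausible, but that it is unlikely to explain most of the difference. Slowly reversing changes in receptors or feedback proteins could last longer, although those would themselves be part of the acquired adaptation.

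I also wonder whether the cells simply contain more AKT, which a loading control wouldn't reveal. A total AKT blot would distinguish more protein from a higher phosphorylated fraction, but either would leave the rise in phospho-AKT real.

I would read the result as increased basal AKT phosphorylation accompanying acquired resistance in both lines, persisting through washout and serum withdrawal, and probably not simple drug carryover. It doesn't establish that AKT causes resistance or that the change is permanent. Only a claim of long-term stability would need several weeks of drug-free passage.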